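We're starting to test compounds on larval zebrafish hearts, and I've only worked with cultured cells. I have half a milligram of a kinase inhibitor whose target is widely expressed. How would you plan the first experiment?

I'd start with a small dose-ranging experiment using a short exposure at 3 dpf. The heart has formed by then, which helps separate effects on function from the developmental defects a widely expressed target could cause.

Half a milligram is plenty if you keep volumes small. At a molecular weight of 500, it makes 100 µL of 10 mM stock. Spin the vial down, add DMSO directly, and freeze small aliquots. Practice handling and imaging on untreated fish before spending any.

Test 0.1, 1, 3, 10 and 30 µM in E3 embryo medium, with 0.3% DMSO throughout, including the vehicle control. Larvae often need higher concentrations than cells because uptake varies. Use a 24-well plate at 28.5°C, with two wells per dose and five larvae in 500 µL per well. That takes under 5 µL of stock. Check for precipitate, and include 10 to 20 µM terfenadine as a positive control for slowing or atrioventricular block.

Record 15-second videos at 60 frames per second or faster before dosing and at about 1, 4 and 24 hours. Score heart rate, rhythm, contraction, blood flow and pericardial edema, along with touch response, body shape and survival. Temperature and tricaine anesthetic both change heart rate, so keep the stage temperature steady and, if possible, position the larvae in 3% methylcellulose without anesthetic.

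You're looking for a dose that changes the heart while the fish otherwise looks well. If everything deteriorates together, lower the dose or shorten the exposure. If nothing happens, check a downstream phosphorylation marker in pooled larvae and the conservation of the zebrafish kinase domain before calling the compound inactive. If your interest is heart development, treat from about 24 to 72 hours after fertilization instead.

Repeat the useful doses on three clutches, treating wells as replicates within each, and confirm any hit with an unrelated inhibitor of the same kinase.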